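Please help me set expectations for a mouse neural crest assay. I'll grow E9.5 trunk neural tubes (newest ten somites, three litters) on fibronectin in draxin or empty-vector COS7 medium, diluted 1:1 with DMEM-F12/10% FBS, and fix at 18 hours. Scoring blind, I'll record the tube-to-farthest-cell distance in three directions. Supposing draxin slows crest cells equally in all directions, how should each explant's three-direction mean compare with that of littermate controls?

At E9.5, the neural tube beside the newest somites still holds crest cells that have yet to leave or are just leaving. Once the tube attaches to fibronectin, these cells delaminate from its dorsal side and spread out as a halo of loose mesenchymal cells. The distance to the farthest cell therefore reflects how fast and how persistently the leaders have moved since emerging.

That measurement depends on the leaders being crest, so it is fair to ask whether carried-over somite or ectoderm cells could set the edge instead. They would have to outrun the crest in a good share of your measured directions. With tubes cleaned in the usual way, few such cells remain. Ectoderm and neuroepithelium tend to stay as coherent sheets near the explant, and stray somite cells are a small minority beside the highly motile crest, with little time to multiply in 18 hours. An occasional stray could add scatter in either group, but is very unlikely to hide a general slowing.

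The two groups also share the same COS7 background, serum and substrate, and comparing littermates keeps their developmental stages close. Crest outgrowth is often lopsided, but if draxin slows movement by the same proportion in every direction, all three distances shrink by that proportion and so does their mean.

You should therefore expect the draxin explants to have a smaller three-direction mean than their littermate controls, with a smaller halo of much the same shape. As a rough illustration, a 30% reduction in speed would give about 30% less distance, provided the cells emerge at similar times. Individual explants may overlap between groups, so use one mean per explant, compare treatments within each litter, and look for the same downward shift in all three litters.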